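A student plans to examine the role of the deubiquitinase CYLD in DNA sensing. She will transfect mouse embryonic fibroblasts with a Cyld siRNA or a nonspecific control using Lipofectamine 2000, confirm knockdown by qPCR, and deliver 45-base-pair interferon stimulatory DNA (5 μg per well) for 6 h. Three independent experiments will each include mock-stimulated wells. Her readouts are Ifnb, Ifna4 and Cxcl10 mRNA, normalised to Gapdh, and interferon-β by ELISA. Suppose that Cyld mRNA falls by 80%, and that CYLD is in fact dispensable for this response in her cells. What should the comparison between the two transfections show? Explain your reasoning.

Transfected interferon stimulatory DNA binds cytosolic cGAS, which makes cGAMP and activates STING. STING recruits TBK1, leading to IRF3 activation and transcription of Ifnb, Ifna4 and Cxcl10. An siRNA lowers its target mRNA, and should alter this response only if something it depletes affects the pathway's output. Both groups receive the same lipid, a short RNA duplex and the same DNA dose, so the general effects of transfection are shared.

An siRNA can also partly repress unintended transcripts through its seed sequence. To change the result, however, this particular sequence would have to suppress a pathway component or regulator strongly enough to shift interferon induction. That is possible, but nothing here suggests it, and it would mainly be an explanation to consider if a difference appeared.

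The two transfections should therefore give essentially the same response. Mock-stimulated wells should have low levels of all three transcripts and little or no detectable interferon-β. After 6 h with DNA, Ifnb, Ifna4 and Cxcl10 mRNA should rise strongly relative to Gapdh, and to a similar extent in both groups, with comparable interferon-β in the medium. The knockdown-to-control ratios should scatter around one across the three experiments, with no consistent direction.

The only clear difference should be Cyld mRNA itself, at about 20% of the control level. She would conclude that this degree of knockdown does not impair or enhance DNA-induced interferon production in her fibroblasts.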